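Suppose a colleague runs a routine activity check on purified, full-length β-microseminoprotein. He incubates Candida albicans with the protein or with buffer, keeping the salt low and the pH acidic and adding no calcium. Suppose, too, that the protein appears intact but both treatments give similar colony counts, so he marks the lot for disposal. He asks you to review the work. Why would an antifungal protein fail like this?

Neither of his conditions contains a chelator. This protein can appear inactive even in acidic buffer without added calcium, yet kill with EDTA. Calcium inhibits it, and adding none does not exclude trace metals, but whether calcium, another metal or something else explains his result is unknown. He should repeat both conditions at pH 4 with the protein at 25 µM, adding an EDTA-only tube and a protein-plus-EDTA tube, each with 25 µM EDTA. If killing appears only in the last, he should cancel the disposal and reserve the lot for work with EDTA.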